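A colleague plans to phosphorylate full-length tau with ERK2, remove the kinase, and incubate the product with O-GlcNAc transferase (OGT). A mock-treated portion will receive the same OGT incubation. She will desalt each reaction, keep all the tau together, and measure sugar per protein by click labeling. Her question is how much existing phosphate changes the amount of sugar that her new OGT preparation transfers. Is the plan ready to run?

Yes. Starting with the kinase becomes a concern when someone intends to collect a sugar-rich fraction by C8 HPLC afterward. That column enriches glycosylated tau while it is unphosphorylated, whereas the limited evidence for phosphorylated tau shows no enrichment detectable by MALDI-TOF. For such a preparation, it makes sense to glycosylate and enrich ahead of the kinase reaction.

Her purpose, however, is to measure how phosphate affects OGT. The phosphate has to be present when OGT acts, and her measurement has to represent the entire reaction. Reversing the order would answer a different question, and selecting rich fractions would bias the comparison.

She should match tau concentration, OGT, UDP-GlcNAc and incubation time between the arms, confirm phosphorylation, and divide each click signal by the amount of tau. The ratio of the phosphorylated value to the mock value is her answer. Heavy ERK2 phosphorylation gives about 1.4 for full-length S262A tau in vitro, though her construct and conditions may differ. She should proceed as planned, with ERK2 first and no enrichment.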